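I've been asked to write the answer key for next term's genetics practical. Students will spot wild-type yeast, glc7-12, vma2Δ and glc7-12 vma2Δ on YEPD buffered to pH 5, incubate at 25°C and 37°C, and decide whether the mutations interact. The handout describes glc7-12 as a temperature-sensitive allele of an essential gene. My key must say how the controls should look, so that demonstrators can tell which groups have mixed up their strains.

If I write "no growth" for glc7-12 at 37°C, I'll penalize correct work. This medium suppresses its temperature sensitivity, though its spots may be weaker than wild type. The double mutant grows very poorly, and its shortfall against both singles on that plate reveals the interaction.

Before term I'll spot ten-fold dilutions of our glc7-12 and wild-type stocks on buffered and unbuffered YEPD, allowing at least three days at each temperature. The key will predict glc7-12 growth on the warm pH 5 plate and award marks for comparing all four strains.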